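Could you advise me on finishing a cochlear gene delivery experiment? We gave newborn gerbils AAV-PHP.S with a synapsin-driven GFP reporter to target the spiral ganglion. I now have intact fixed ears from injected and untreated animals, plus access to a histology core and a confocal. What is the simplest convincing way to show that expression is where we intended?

Decalcify the ears, slice them perpendicular to the modiolus at roughly 220 µm, and count inner hair cells as well as neurons. Under your conditions, most of those hair cells may express GFP despite the synapsin promoter. This plane shows them in rows beside their innervating neurons, whereas thin mid-modiolar sections offer too few for a trustworthy negative. Combine anti-GFP with calretinin and parvalbumin staining, clear, and image every turn. Report labelled and total hair cells per 100 µm and neurons per ganglion volume, alongside your untreated ears.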